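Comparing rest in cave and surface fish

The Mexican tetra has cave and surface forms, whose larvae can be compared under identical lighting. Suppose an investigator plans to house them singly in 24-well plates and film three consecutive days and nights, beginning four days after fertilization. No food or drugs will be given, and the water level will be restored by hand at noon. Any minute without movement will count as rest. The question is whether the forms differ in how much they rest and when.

When rest is defined by stillness, any loss of recorded activity adds to it, so plate maintenance deserves attention. Daily refilling seems the cautious choice, yet zebrafish larvae show stronger, longer-lasting behavior in sealed plates and appear unharmed. Their recordings under film are usable from day 4 through day 7. Tetras need a check of their own, as their oxygen requirements may differ from those of zebrafish and between forms.

Divide one spawn of each form between open wells refilled at noon and wells closed with optical adhesive film. Leave the film in place and add nothing. Because sealing traps bubbles in some wells, start with surplus larvae and omit those wells from analysis. Record all groups simultaneously for the full three days and nights. Within each form, compare survival, activity on the last day and day/night contrast, and note how many wells were omitted.

Use sealed plates for the main experiment if neither form does worse and the omissions are affordable. Should either form suffer, try another film or keep both in open, refilled wells.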